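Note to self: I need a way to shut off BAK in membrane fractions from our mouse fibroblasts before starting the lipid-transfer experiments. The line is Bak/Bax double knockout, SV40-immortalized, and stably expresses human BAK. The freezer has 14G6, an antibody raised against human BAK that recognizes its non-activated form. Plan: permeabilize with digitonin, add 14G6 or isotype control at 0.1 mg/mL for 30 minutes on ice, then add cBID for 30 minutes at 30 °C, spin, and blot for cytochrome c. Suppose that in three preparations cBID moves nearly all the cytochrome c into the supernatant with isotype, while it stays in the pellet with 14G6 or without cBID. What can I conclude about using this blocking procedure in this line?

These fibroblasts lack mouse BAK and BAX, so cBID-driven cytochrome c release should run through human BAK, the protein 14G6 recognizes. That leaves no obvious second pore former to bypass the antibody. Binding the non-activated form would not by itself guarantee inhibition, but the release assay tests that directly.

Too much digitonin would damage the outer mitochondrial membrane, while too little would keep the proteins out. Retention without cBID and nearly complete release with cBID plus isotype place the detergent in a useful range. The isotype also argues against protection by bulk immunoglobulin, and recovery of cytochrome c in the pellet excludes simple loss of the signal.

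At 0.1 mg/mL, the antibody is roughly 0.7 µM, probably well above the BAK concentration. Much less could leave enough free BAK to form pores, while much more should add little. An antibody could conceivably activate BAK at some occupancy, but nothing suggests that here. Thirty minutes on ice evidently allows enough binding, so I see no reason to optimize either setting.

A weak cBID challenge could flatter a poor blocker, but this one empties the control mitochondria. Because release has reached its ceiling, I cannot calculate what fraction of BAK is inhibited. Much more cBID or a much longer incubation might allow escape, since antibody binding is reversible and pore formation effectively is not. That is a risk outside the tested conditions and does not undermine protection for thirty minutes at 30 °C. The blot also says nothing about whether antibody-bound BAK affects lipid movement, which is a matter for the coming experiments.

I would conclude that 14G6 pretreatment reproducibly blocks cBID-induced, BAK-mediated outer membrane permeabilization in this line, and I would go ahead with it, using the same isotype comparison. With three concordant preparations, I am confident of that at these doses and times. My one precaution is to keep the antibody present and the lipid-transfer incubation within the tested membrane load, cBID dose, temperature and duration.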